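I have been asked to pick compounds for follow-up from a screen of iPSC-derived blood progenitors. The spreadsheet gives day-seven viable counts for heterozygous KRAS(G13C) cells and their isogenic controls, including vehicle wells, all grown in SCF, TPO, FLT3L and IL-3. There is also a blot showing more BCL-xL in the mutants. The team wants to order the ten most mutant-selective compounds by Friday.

Each count reflects division and death under both drug and cytokines. These mutants cycle and survive better than controls in SCF plus FLT3L, but fall behind with IL-3, so even an inert compound could look selective here. Their extra BCL-xL describes survivors and cannot establish better overall survival.

I will divide each count by its own genotype's vehicle count, then rank compounds by the mutant fraction over the control fraction, lowest first. Since other labs report mixed findings, I will also check untreated growth and death in SCF plus FLT3L with and without IL-3.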